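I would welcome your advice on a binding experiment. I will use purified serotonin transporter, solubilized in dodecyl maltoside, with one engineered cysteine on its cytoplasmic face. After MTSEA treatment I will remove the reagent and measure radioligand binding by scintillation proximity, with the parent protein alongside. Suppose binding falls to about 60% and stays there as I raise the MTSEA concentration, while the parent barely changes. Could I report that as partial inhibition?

A hasty verdict that the reagent never got inside would misread this preparation. That problem arises in cells, where too little digitonin leaves cytoplasm-facing cysteines incompletely modified and can make complete inhibition look like a loss of about half. Your transporter is purified and solubilized. No membrane separates MTSEA from its cytoplasmic face, so poor permeabilization cannot explain the plateau, and a digitonin titration is unnecessary.

Go ahead in your usual buffer. Prepare MTSEA fresh, apply a concentration series for a fixed time, remove it, and measure binding. Subtract nonspecific signal defined with excess unlabeled inhibitor, then divide by specific binding in a mock-treated sample. Handle the parent identically. Fit the curve with a free lower plateau, making sure that several of the highest concentrations lie on it.

With the flat plateau and nearly unaffected parent you describe, report that MTSEA treatment at this cysteine inhibits binding by about 40% at the radioligand concentration used.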